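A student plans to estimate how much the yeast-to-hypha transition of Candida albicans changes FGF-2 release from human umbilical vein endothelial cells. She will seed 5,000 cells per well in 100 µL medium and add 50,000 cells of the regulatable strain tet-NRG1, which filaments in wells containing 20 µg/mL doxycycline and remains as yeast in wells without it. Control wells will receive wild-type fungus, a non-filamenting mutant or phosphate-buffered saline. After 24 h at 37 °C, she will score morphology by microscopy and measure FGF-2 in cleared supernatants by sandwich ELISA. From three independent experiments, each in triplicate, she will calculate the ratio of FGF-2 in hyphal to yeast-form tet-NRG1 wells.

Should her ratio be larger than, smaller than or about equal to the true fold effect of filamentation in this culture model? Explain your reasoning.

Doxycycline is present only in the hyphal wells, so any direct effect on the endothelial cells enters the ratio. At 20 µg/mL, roughly 40 µM, it can inhibit metalloproteinases and mitochondrial translation and slow proliferation. However, FGF-2 lacks a signal peptide and is largely held in cells and their matrix, with membrane injury a major route of release. To distort the ratio substantially, the drug would have to injure cells on a scale approaching that of invading hyphae, or markedly deplete their stores. Neither is likely within 24 h, whereas hyphae at ten fungi per cell should cause extensive damage.

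The yeast wells could also release some FGF-2 through overgrowth or occasional escape into filaments. Sustained NRG1 expression represses filamentation strongly, however, and microscopy will reveal appreciable escape. Release caused by the yeast themselves properly belongs in the denominator.

Her ratio should therefore be about equal to the true fold effect in this model, and probably above one. Agreement with the comparison between wild type and the non-filamenting mutant would support that reading independently of the drug, and adding doxycycline to some mutant wells would confirm it cheaply.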